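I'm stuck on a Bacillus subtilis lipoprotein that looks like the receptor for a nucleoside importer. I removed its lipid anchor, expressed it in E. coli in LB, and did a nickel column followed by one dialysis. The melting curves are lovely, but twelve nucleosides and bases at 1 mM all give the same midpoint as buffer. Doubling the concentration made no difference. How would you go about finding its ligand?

Give the protein about four more rounds of dialysis, in fresh buffer with vigorous agitation, and then repeat those twelve compounds at 20–40 µM protein. Both the cells and LB supply nucleosides, so your receptor may have arrived full. A tight ligand keeps rebinding inside the bag and can easily outlast one exchange.

Doubling the dose does not settle this, however persuasive the equilibrium argument sounds. Proteins of this family can ignore millimolar substrate and then respond by ten degrees or so after stripping. That is known from only a few cases, so watch for a drop in your buffer-only midpoint as supporting evidence.

If the plate stays flat, unfold with 6 M guanidine hydrochloride, dialyse twice to refold, filter, verify cooperative melting and retest. Complete the nucleoside class before exploring others.

Take any rise of roughly 2 °C or more to titration calorimetry, together with close analogues. You should find about one site per protein. Far fewer suggests leftover ligand or inactive material, so strip again and see whether the number climbs.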